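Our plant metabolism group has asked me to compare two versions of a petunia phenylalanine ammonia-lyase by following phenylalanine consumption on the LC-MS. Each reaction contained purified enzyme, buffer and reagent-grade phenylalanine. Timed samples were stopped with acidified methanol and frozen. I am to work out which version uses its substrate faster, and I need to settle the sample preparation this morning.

Acid and plant phenylalanine together remind me of arogenate, which turns into phenylalanine even under mildly acidic conditions. In tissue that accumulates it, I would partition at pH 10, keep the extract alkaline and separate the two chromatographically. These tubes, though, hold only purified enzyme, buffer, substrate and reaction products, so there is no arogenate to convert. The acid quench is fine. I will spin out the protein, quantify phenylalanine against standards with our usual internal standard, and compare the initial rates per amount of enzyme.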